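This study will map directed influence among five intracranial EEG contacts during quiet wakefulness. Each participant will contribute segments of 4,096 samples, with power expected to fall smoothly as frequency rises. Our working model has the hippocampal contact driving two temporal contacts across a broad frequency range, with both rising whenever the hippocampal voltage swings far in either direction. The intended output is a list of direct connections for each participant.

A response that rises for swings of either sign resembles a square. In a five-channel simulation, two such outputs from one source lead partial directed coherence (PDC) and the directed transfer function to declare many nonexistent links, even with surrogate testing.

Our primary measure will therefore be partial mutual information on mixed embedding (PMIME), which largely recovers that network. We will use nearest-neighbour estimation, allow lags up to 5 samples (more for longer expected delays), and accept all nonzero scores. PDC, thresholded at p < 0.05 against 100 phase-shuffled surrogates, will provide the comparison.

Since findings vary among laboratories, we will count false and missed links in about 100 simulations matching our channels, length and spectra, with two plausible quadratic links and an all-linear control. PDC will be retained for linear connections if false links stay rare, or become rare without losing true ones after standardisation and iterative amplitude-adjusted surrogates. Otherwise we will report PMIME's network, or declare the network unresolved if both methods fail.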